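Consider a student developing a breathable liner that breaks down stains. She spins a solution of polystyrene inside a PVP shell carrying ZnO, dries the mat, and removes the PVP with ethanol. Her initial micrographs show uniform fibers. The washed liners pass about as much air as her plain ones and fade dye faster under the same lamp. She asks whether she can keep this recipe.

She can, and the reason lies in her core. Had it been liquid silicone awaiting a cure, ZnO in the shell could have left her with a sealed film after washing, however handsome the first images were. We would then tell her to cure, wash, and only afterward fix the particles on with UV. But polystyrene hardens simply by drying, with no crosslinking needed. Her airflow readings also come from washed liners, so we take them at face value. She should carry on with the recipe she has.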